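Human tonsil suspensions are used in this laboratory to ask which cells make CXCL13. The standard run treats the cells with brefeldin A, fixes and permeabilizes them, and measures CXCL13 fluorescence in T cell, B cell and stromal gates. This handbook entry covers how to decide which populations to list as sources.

Fluorescence from permeabilized cells includes surface-bound chemokine, even with brefeldin A and a clean isotype control.

1. Stain a matched aliquot cold and intact, then fix and permeabilize it. This shows whether surface binding matters in tonsil, which cannot be assumed.
2. Correct each aliquot's medians for its own background, then subtract surface from total in every gate. The remainder roughly represents internal CXCL13.
3. Measure transcript in each sorted population, because cells can internalize captured protein.
4. List only populations with both internal protein and transcript, since brightness alone may reflect capture.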